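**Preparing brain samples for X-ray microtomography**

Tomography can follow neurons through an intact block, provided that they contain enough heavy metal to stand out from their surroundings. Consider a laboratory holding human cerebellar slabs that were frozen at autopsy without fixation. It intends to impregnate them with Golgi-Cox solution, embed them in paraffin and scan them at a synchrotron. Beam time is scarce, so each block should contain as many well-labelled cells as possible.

Immerse barely thawed, 3 mm pieces in chilled solution and hold them in a dark ice-water bath for 30 days, renewing the solution after one day and then about weekly. Customary warm incubation speeds diffusion, but it also lets thawed tissue digest itself, and no scanner can recover cells that never stained. Room temperature may reveal only about a quarter as many neurons. Cold preserves more spines too, although visible dendrites are somewhat shorter. The evidence is limited, so inspect a spare piece optically, and confirm separately that the scanner resolves spines.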